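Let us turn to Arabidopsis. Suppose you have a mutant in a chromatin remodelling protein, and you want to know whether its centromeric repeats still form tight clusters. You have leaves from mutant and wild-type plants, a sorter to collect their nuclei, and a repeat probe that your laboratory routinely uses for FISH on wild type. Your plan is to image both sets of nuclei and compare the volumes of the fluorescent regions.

Each spot appears because a probe reaches and pairs with denatured DNA inside a fixed nucleus. Formaldehyde that permits this in wild type can abolish detection in a mutant, even for abundant repeats. So pilot 0.1%, 0.3% and 1% in both genotypes, holding time and temperature steady. Count intact nuclei with signal, including diffuse signal, and compare volumes at one concentration that preserves outlines and gives high, similar detection. The 0.1% starting value has only qualitative support from one Marchantia repeat, so your own pilot must decide for Arabidopsis.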